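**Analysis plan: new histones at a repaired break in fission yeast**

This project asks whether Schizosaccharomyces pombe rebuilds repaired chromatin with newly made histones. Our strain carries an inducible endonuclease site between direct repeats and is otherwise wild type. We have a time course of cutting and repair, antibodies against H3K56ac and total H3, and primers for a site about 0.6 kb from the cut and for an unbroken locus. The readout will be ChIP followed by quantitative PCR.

**Primary comparison.** We will compare matched cultures with and without nicotinamide, added before reassembly and maintained throughout collection. In budding yeast, sirtuins seem to erase incoming H3K56ac before it builds up, even with the checkpoint engaged. An untreated series alone could therefore miss deposition completely.

**Dose.** The evidence is narrow and may not transfer to fission yeast. We will start at 25 mM and check inhibition by immunoblotting bulk H3K56ac.

**Timing.** We will track cutting, repair and checkpoint activation in both arms. Harvests will be densest as the repair product emerges, since any protected signal may be brief.

**Calculation.** For each chromatin preparation, we will compute (H3K56ac IP/input)/(H3 IP/input) relative to its preinduction value. Each locus will have its own plot so that global drug effects remain visible.

**Interpretation.** A temporary increase confined to the break in treated cells will support deposition followed by rapid deacetylation, without identifying the enzyme. Reassembly will be scored from the fall and return of total H3, regardless of whether the untreated ratio changes.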